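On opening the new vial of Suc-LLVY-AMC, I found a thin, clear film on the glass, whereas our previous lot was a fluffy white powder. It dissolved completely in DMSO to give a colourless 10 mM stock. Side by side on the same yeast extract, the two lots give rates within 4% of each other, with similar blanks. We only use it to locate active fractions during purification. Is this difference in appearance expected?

Yes, this is a normal variation, and your new lot is fine to use. Small quantities of peptide can dry as either a fluffy powder or a clear film, depending on the solvent, the concentration and how the vial was dried. A powder can also collapse into a film after picking up a trace of moisture.

Your comparison is the test that matters. A 4% difference is within ordinary pipetting variation, the similar blanks indicate no appreciable extra free AMC, and the stock dissolved completely. For locating active fractions, you need no further checks.

Keep the stock in small, tightly capped aliquots at −20 °C, protected from light, and let each one reach room temperature before opening because DMSO absorbs water. If a future vial arrives as a film or looks empty, add the DMSO directly and rinse it around the walls, using the labelled mass to calculate the concentration. Note the lot number and carry on with the purification.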